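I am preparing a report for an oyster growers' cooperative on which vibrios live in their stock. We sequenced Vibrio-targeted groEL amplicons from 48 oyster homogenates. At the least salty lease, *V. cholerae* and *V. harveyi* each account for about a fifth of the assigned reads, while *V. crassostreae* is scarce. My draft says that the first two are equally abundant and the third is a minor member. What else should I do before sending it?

Describe the *V. cholerae* figure as a probable overestimate, and hold back the ranking until you have calibrated the assay with counted cells.

With this marker, also called hsp60, *V. cholerae* and *V. vulnificus* tend to take more than their share of reads. A fifth of the reads could mean nearer a tenth of the cells. Each has a gene copy on both chromosomes, and primer affinity may play a part too. Meanwhile, *V. harveyi* can read somewhat low and *V. crassostreae* severalfold low, so dividing one species by two will not repair the table.

Begin at the bench. Combine counted cells of your main species in equal proportions, and separately in unequal proportions. Extract, amplify and sequence these standards exactly as you did the oysters. Also run a total Vibrio qPCR on the homogenates to identify those with too few vibrios to give many usable reads.

Next, assemble a database of groEL sequences from genomes, cut to the amplified region, with both copies labeled. Filter standards and oysters alike, initially at 90% identity to a Vibrio entry, to exclude relatives such as *Photobacterium*. This may remove most reads. Assign the rest and pool each species' copies.

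Then divide each species' read share in the equal standard by its cell share to obtain its efficiency, e. For an oyster with read shares r, the estimated cell share is p_i = (r_i/e_i) / Σ(r_j/e_j). Where you lack a culture, vary that species' efficiency and give the growers a range.

Finally, see whether this calculation returns the known proportions of the unequal standards, and let the misses set your uncertainty. More sequencing cannot replace that check. Support for these tendencies is narrow and comes only from laboratory mixtures, so your primers, strains, cycling or community could shift them or turn them around.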